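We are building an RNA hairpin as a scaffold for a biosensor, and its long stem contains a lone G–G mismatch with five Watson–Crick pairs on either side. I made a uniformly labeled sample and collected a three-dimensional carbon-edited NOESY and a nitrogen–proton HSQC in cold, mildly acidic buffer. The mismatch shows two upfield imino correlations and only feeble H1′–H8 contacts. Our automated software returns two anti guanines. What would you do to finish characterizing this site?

I would begin again from a Hoogsteen pair flipping between syn–anti and anti–syn. Your stem is a duplex, and isotope editing cannot restore an NOE lost to exchange broadening, which the software mistakes for a long distance. The two iminos can be one bonded proton and one facing solvent.

To find out, have the hairpin synthesized with N1-methylguanosine replacing either mismatched guanine, and measure C8 shifts at natural abundance. Expect the trapped syn base about 4 ppm downfield of anti stem guanines. Apart from losing the exposed imino, the imino spectrum should stay nearly unchanged.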